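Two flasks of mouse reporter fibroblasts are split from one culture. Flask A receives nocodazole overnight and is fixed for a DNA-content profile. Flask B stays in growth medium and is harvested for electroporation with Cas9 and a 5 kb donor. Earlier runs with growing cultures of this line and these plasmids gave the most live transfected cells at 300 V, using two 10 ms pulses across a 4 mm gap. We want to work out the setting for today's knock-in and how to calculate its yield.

Begin with how a transfected cell comes to be counted. It must survive the pulse and take up DNA. If N cells would be alive without pulsing, S is the fraction surviving, and T is the transfected fraction of survivors, the yield is Y = N × S × T.

Both fractions depend on the field, E = voltage ÷ gap. Over the working range, a stronger field tends to raise T and lower S, so their product has a peak. The earlier runs placed it at 300 V ÷ 0.4 cm = 750 V/cm.

That optimum carries over provided the cells and conditions are comparable. It can fail when the fibroblasts being pulsed have been arrested overnight in nocodazole. Their survival then falls at weaker fields, moving the best setting down toward 625 V/cm. Evidence for that shift is limited and differs between laboratories, so anyone pulsing arrested cells should measure it with a short voltage series.

Here the drug went into flask A, which was fixed. The cuvette is filled from flask B, whose cells match those used for calibration. Neither S nor T has reason to change, and the setting remains 300 V.

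The procedure follows directly.

1. Combine about two million flask B cells with 20 µg clean plasmid in 250 µl Opti-MEM.
2. Apply the established two pulses at 300 V and plate.
3. Plate an equal number of unpulsed flask B cells, whose live count the next day gives N.
4. Divide the live pulsed count by N to obtain S, and check that it agrees with earlier runs.
5. Measure T with your usual transfection marker and multiply to obtain Y.
6. Select as normal and assess editing after roughly ten days. Since Y measures delivery alone, establish integration by PCR and sequencing of both junctions.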